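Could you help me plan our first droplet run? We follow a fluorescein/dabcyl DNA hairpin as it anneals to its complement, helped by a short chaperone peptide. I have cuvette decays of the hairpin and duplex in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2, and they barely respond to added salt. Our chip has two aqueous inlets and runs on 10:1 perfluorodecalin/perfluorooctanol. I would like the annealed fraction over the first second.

Each droplet decay sums light from every labelled molecule, including any affected by the oil boundary. With this carrier, low salt can distort a hairpin's decay even when salt does nothing in a cuvette, and your fit could count that distortion as annealing.

Raise NaCl to 150 mM in both inlets, keeping your Tris and magnesium, and start with 1 µM hairpin. That salt level rests on one hairpin system and the mechanism is unresolved, so verify it.

1. Record hairpin and finished duplex in droplets and cuvettes, with and without peptide. Dilute peptide and DNA before combining them, and confirm that they still bind.
2. Look for agreement within roughly 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime. Otherwise, increase salt in both formats.
3. Check that equilibrated samples read the same along the channel.

Then fit F = (1−α)F_hairpin + αF_duplex, convolved with the instrument response, fixing each reference with amplitudes summing to one. Plot the annealed fraction α against distance divided by measured droplet speed.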